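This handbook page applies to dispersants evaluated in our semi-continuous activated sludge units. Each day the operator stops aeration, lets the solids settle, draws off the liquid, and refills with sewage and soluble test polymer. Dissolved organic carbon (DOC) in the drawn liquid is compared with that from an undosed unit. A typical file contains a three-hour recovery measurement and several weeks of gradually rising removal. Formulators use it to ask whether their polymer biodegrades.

A hasty report would call the removal plateau biodegradation, although the retained sludge may simply be collecting polymer fragments. Good three-hour recovery says nothing about products released later.

1. Report the plateau as DOC removal, adding that biodegradation may be substantially lower, because these units cannot distinguish it from sorption.
2. Set up replicate sealed respirometers with CO₂ traps, blanks, and reference and toxicity controls. Use washed sludge at 100–500 mg/L and 2.5–4 mg per mg test carbon, to keep conditions as favourable as an inherent test requires.
3. Provide oxygen for the whole dose plus 1–1.3 mg per mg solids, because sludge also respires.
4. Record oxygen uptake for 28 days in darkness at a constant 22–25 °C. Measure starting and final DOC in those bottles, so that both readings describe one culture.
5. Divide blank-corrected uptake by the dose's theoretical oxygen demand, and judge against 60%. A failing value far below DOC removal suggests removal without mineralization.
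6. Describe the procedure in full, because it has not been standardized.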